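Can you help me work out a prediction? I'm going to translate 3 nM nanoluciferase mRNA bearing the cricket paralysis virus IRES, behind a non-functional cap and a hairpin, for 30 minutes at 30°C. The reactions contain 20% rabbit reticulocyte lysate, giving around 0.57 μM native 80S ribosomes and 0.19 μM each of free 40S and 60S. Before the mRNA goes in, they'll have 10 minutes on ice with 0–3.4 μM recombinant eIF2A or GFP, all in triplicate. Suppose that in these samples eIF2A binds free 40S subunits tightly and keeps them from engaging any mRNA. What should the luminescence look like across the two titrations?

I have 3 nM reporter, about 190 nM free 40S and 570 nM 80S. The top eIF2A dose is about eighteen times the free 40S pool and four and a half times all 760 nM of small subunits, so it won't run out even if the ribosomes dissociate. At a rough association rate of 10⁵ to 10⁶ per molar per second, micromolar protein binds within seconds, making ten minutes ample even on ice.

This IRES needs no initiation factors, but it does need a 40S subunit, and the dead cap and hairpin suppress entry by scanning. Could it escape by binding preassembled 80S? It can bind vacant ribosomes, and 80S outnumbers free 40S threefold. However, native 80S particles are often occupied by mRNA or dormancy factors that obstruct the IRES binding site. To flatten the curve, that route would have to sustain nearly all the normal output without the usual 40S-first assembly. A residual signal seems likelier.

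Free 40S also exceeds reporter about sixtyfold, so partial sequestration might have little effect if recruitment is saturated. That could give a shoulder at low doses, but tight binding at high doses would exhaust the reserve.

I expect GFP to stay flat at the no-protein value, while eIF2A gives a dose-dependent fall. The decline should develop as active eIF2A reaches roughly 0.2 to 0.8 μM, depending on subunit exchange, and leave only a small fraction of control luminescence at 3.4 μM.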